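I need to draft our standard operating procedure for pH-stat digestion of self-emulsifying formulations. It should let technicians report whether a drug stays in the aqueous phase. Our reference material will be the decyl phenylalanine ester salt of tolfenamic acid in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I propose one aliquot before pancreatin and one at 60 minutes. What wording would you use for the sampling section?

Your reference pairs that salt with a lipid-rich, medium-chain vehicle. There, drug moves into dense oil and some precipitate within minutes of enzyme addition and is mostly aqueous again by an hour, so your draft would miss the fall.

Write: "Collect pre-enzyme, early and 60-minute aliquots. Inhibit lipase immediately, centrifuge identically and compare dilution-corrected aqueous concentrations. Report a trough if the early value is clearly below both others."

Because the timing isn't established for other drugs, specify about 5 minutes as a starting point, adjustable to each formulation's time course. Make the early aliquot mandatory.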